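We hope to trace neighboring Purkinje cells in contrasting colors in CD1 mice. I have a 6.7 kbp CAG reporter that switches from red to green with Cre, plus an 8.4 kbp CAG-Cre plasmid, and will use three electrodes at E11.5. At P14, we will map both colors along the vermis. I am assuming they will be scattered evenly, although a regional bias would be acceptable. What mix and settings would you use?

Co-electroporated plasmids of unequal size label partly different neurons, even under one promoter. In mouse cerebellum, a small switchable reporter with a larger Cre plasmid leaves unswitched Purkinje cells concentrated in the posterior vermis, while switched cells dominate anteriorly. Expect more red at the back and more green at the front, and do not treat color as a random assignment.

Matching sizes largely prevents such segregation and is the default for co-expression. Since you want distinct colors and can accept staggered labeling, your pair is suitable.

Keep both plasmids on ice and check them uncut on a gel. Combine the reporter at 2 μg/μL with Cre at a starting concentration of 15–25 ng/μL. Inject the fourth ventricle, position the two negative electrodes laterally and the positive over the cerebellar target, and give six 24 V pulses of 50 ms, 1 s apart. Compare the colors within each P14 brain.

Titrate every Cre stock, because too much Cre costs you the unswitched color. Begin at 20 ng/μL and lower it if red cells are scarce.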